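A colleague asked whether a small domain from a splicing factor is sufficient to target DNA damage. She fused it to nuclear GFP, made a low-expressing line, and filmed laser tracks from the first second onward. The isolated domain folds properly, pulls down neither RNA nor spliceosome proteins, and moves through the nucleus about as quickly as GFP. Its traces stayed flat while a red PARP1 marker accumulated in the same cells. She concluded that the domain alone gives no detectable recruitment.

Her conclusion is sound. Low expression becomes a concern when a protein's everyday work holds most of its molecules in place. An intact spliceosome subunit can then fail to form a stripe simply because few copies are available, and inhibitors or extra expression may uncover a response.

This fragment has no such commitment. It does not associate with the splicing machinery, and it diffuses freely, so it had ample opportunity to reach the lesions. Blocking transcription or splicing would have no engaged pool of it to release.

She should finish the ordinary analysis. After removing background, she should divide track intensity by nuclear intensity in every frame and normalize to the value before irradiation. Curves that remain near one, within the range of undamaged regions and GFP alone, support her negative call. The PARP1 signal confirms that the laser worked.

The report can state that the domain is insufficient for detectable targeting at this dose and over this interval. Whether the complete protein is recruited is a separate question.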